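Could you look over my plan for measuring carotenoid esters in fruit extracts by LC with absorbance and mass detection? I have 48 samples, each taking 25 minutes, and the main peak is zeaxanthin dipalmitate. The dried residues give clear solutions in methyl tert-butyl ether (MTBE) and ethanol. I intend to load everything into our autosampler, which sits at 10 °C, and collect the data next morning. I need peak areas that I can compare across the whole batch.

Change the autosampler to 20 °C first. At 10 °C, zeaxanthin dipalmitate can lose roughly a tenth of its signal each hour, even with MTBE present, so samples waiting six hours could read half their true value or less. Slow crystallization is the likely, though unproven, cause. A clear solution at the bench is no guarantee against it.

Control oxidation with 0.1–0.2% butylated hydroxytoluene in the extraction solvent, and keep the residues dry at −20 °C. Just before the run, dissolve each in one volume of MTBE, add two volumes of ethanol, and filter.

Before committing the samples, inject your richest extract hourly for the full 20 hours, beginning the moment you load it. Fit area against time for each compound. Drift in percent per hour is 100 × slope / intercept.

If the diester falls while free xanthophylls stay level, bring the vial to room temperature, mix, and reinject. Recovery points to precipitation, so dilute or add as much MTBE as peak shape permits. Measure repeatability once the trend is gone.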